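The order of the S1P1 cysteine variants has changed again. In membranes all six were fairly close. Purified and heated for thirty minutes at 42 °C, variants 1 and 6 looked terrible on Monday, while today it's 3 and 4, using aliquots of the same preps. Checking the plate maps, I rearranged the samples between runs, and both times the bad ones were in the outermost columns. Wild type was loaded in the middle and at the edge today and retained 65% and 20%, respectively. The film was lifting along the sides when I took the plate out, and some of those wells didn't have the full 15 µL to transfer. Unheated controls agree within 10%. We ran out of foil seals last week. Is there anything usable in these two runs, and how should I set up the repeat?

The heated edge wells almost certainly suffered evaporation under the lifting film, so neither run gives a reliable ranking. Wild type retaining 65% centrally and 20% at the edge shows that position alone can explain the reversals.

Your unheated controls are usable, and interior wells that kept their volume give a provisional comparison with interior wild type. Exclude all heated perimeter wells without trying to correct for volume, since concentrating detergent and salt can itself inactivate receptor. Keep all six variants in contention.

For the repeat:

1. Use capped PCR strips or borrow foil seals. Rehearse with 15 µL of buffer, weighing before and after heating to check the seal.

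2. Heat fresh aliquots for thirty minutes at 42 °C in a thermocycler with its lid at about 50 °C.

3. Run triplicates scattered across interior positions, with wild type among them and matched unheated controls on ice.

4. Chill, spin down condensation before opening, and check volumes. Heating 25 µL and transferring 15 µL gives you some margin.

5. Normalise each variant to its own unheated control, then confirm the order on another day with a new layout.

If wild type still varies with position despite full volumes, suspect uneven heating and change blocks.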